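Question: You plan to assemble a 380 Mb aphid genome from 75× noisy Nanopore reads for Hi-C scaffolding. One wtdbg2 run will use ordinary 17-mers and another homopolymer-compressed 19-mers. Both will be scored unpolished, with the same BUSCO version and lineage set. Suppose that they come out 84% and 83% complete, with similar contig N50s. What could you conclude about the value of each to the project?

Model answer: Consensus errors do depress BUSCO scores, but both drafts are scored identically at the same stage, so neither has the advantage of polishing.

The real limitation is that two collections are being compared by their sizes. Methods that search the same evidence differently can succeed equally often while succeeding on different items, and a count conceals this. Here the second run's genes might all lie within the first's, or several percent of the lineage set might be unique to it. Calling it redundant could therefore sacrifice both genes and joins. These scores establish only that the runs recover similar numbers of genes.

Ordinary and compressed seeds can in fact give assemblies with different genes and different breaks, probably because they find different read overlaps, so a merge can surpass both. The evidence is narrow, and the gain has to be measured for each dataset.

I would count the BUSCO identifiers complete only in the second run and divide by the number searched, giving a rough ceiling on the completeness gain. I would also align the drafts to find spanned breaks. If they are complementary, I would run quickmerge with the first as query, `-ml 10000`, and `-l` near the second's N50. The merge would go forward only if, still unpolished, it improved completeness and contiguity with a plausible size and little extra duplication.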